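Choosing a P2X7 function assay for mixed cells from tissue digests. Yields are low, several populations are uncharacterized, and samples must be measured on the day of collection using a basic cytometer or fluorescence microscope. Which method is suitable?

I'd use ATP-evoked YO-PRO-1 uptake on the cytometer, with a P2X7 antagonist control. It needs only a 488 nm laser and resolves responding subsets without purification.

Let cells recover for 30 minutes after digestion, then stain with CD45 or other key markers and a compatible fixable viability dye. Resuspend in magnesium-free HEPES saline with 0.2 mM calcium and split into buffer, ATP, and ATP plus antagonist tubes, aiming for 20,000 cells each. Preincubate the last with 10 µM A-740003 for 20 minutes.

Add 1 µM YO-PRO-1 throughout and stimulate with 1 mM neutralized ATP (up to 3 mM for mouse cells) for 10 minutes at 37 °C. Stop with cold buffer containing 10 mM magnesium chloride and read promptly, unfixed. Report antagonist-sensitive uptake within each live, single-cell population, since autofluorescence varies. Keep scatter gates generous because ATP changes cell size.

With only a few thousand cells, microscopy is better: settle them on coated glass and image before and after ATP, so each provides its own baseline. If a population appears negative, try the smaller dye ethidium or a Fluo-4 calcium assay with the same antagonist, since some cells have functional channels but little dye uptake. If ethidium is the only dye that enters, report it as ethidium permeability, since that alone doesn't establish the classic large pore.

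Before using precious samples, put blood monocytes or macrophages through your digestion protocol to confirm that the response survives it.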